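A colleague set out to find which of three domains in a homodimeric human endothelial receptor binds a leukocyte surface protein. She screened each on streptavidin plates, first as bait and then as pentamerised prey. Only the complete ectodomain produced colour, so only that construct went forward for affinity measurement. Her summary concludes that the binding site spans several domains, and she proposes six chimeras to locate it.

The conclusion is premature. Her wells show only that binding was not detected in that assay. An isolated domain from a homodimer can fail in both plate orientations while binding with near-intact affinity by surface plasmon resonance, so the negatives belong on the instrument too.

She should immobilise all three biotinylated domains, the ectodomain and a tag-only reference in equimolar amounts, then inject freshly gel-filtered monomeric partner at 0.1 to 10 times the intact KD. Specific, saturable binding of similar affinity would locate the main site. Recovery is not guaranteed, but this test comes before any chimera.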